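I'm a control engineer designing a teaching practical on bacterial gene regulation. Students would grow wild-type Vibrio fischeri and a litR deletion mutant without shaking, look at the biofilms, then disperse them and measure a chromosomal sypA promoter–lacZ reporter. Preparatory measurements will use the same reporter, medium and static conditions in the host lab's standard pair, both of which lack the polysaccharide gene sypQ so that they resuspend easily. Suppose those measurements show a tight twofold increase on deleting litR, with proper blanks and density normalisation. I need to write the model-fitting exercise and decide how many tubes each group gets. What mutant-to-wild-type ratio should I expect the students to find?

The tempting answer is two, since the reporter, medium and static conditions all match. Blanks and density normalisation are covered, and a chromosomal reporter removes plasmid copy number as a worry. But the preparatory ratio measures the effect of deleting litR in cells that cannot make the Syp polysaccharide, while the students will use cells that can. Transferring the number assumes that the output of this pathway has no influence on its promoter.

I doubt that assumption in an unshaken tube. With sypQ intact, I expect the litR mutant to form a more cohesive biofilm than the wild type. That changes where its cells sit, their access to oxygen and nutrients, and their growth, all of which can affect transcription and enzyme accumulation. Interrupting polysaccharide assembly might also alter envelope signalling in the preparatory strains. In control terms, the pilot may have measured an open loop gain for a system that the students will run with the loop closed.

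Would these effects cancel in the ratio? I cannot count on it, because the two student strains are meant to differ in biofilm formation. Dispersal is unequal for the same reason, and surviving clumps distort both sampling and optical density. These are biases, so extra tubes would not remove them, and the tight preparatory scatter probably understates classroom variation.

I would therefore not promise twofold. My tentative expectation is a smaller, noisier difference, possibly indistinguishable from one, although I am much surer that the transfer is unsupported than I am of the direction.

Before fixing the exercise, run the actual student strains with sypQ intact through the classroom dispersal procedure, using perhaps six independent cultures each. Set tube numbers from that effect and variance, and write the model with the ratio as a free parameter for which one is an acceptable result.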